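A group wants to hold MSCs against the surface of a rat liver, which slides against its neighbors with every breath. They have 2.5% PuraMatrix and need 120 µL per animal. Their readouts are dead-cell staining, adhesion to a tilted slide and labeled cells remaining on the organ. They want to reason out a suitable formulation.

The customary move is to neutralize an acidic carrier before adding cells, but here that assembles the peptide too soon. Consider how each reading arises.

Staining reflects the cells' immediate surroundings. NaOH produces compact aggregates, the suspected reason more cells die, and sonicating them restores survival. The slide reflects only resistance to gravity, which those fragments can manage. Retention demands cohesion under motion, which they lack on a beating heart. Assembly therefore probably needs to finish on the organ.

It follows that the peptide should stay acidic, with salt starting gradual gelation at application. Equal mixing with cells in Hanks' solution does this at pH 4–5, which MSCs withstand for an hour.

Concentration is then bounded by poor hold below 0.8% and cell injury from 1.2%, so choose 0.8–1.0%. Conservation of peptide gives stock volume = final volume × target concentration ÷ stock concentration, or 120 × 1.0 ÷ 2.5 = 48 µL of sonicated stock. Add 12 µL of 50% sucrose, then 60 µL of cells.

This reasoning comes from hearts. For liver, verify one-hour retention directly, alongside viability against saline at 10 and 60 minutes.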